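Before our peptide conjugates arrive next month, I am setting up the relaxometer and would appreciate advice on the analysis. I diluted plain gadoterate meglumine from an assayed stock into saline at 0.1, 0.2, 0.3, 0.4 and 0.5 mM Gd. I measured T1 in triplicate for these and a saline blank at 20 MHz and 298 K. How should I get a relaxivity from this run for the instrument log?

Your chelate has no peptide attached. A single slope becomes misleading when something, such as a conjugated peptide, makes molecules associate and tumble more slowly as concentration rises. Gadoterate is a small, hydrophilic complex that stays unassociated in saline at these levels, so your present range is sufficient.

Go ahead with the usual fit, 1/T1 = 1/T1(saline) + r1 × c, using seconds and mM Gd. Check the residuals and confirm that the intercept agrees with your blank. Then log the slope as r1, along with its uncertainty, medium, field and temperature.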